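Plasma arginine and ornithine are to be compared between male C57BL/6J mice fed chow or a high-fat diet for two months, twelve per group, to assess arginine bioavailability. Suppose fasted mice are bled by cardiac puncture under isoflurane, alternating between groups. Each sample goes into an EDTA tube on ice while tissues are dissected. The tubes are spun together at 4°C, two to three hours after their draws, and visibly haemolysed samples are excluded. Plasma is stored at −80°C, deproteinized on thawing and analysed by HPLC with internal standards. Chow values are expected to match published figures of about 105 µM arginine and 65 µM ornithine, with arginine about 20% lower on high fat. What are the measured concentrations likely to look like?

The HPLC will report what is in the plasma when its proteins are finally removed. Internal standards correct for subsequent recovery, but cannot restore anything converted beforehand. That matters because arginase turns arginine into ornithine mole for mole, so activity in the tube would look just like reduced bioavailability in the mouse.

Red cells are the familiar source, but mouse erythrocytes are relatively poor in arginase, and visibly haemolysed samples are excluded. Clear plasma can still contain the enzyme, however. Liver is extremely rich in it, two months of high-fat feeding may increase leakage from hepatocytes, and a needle that grazes the liver could add more. None of this would show as haemolysis.

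The question is then whether the handling stops it. EDTA does not reliably strip the tightly bound manganese from arginase. Ice should slow the reaction roughly tenfold, but two to three hours would still equal about 12 to 18 minutes at body temperature, with no resupply of arginine. Soluble enzyme also survives centrifugation and freezing, and can act again during thawing. The loss could be small if activity is low, but nothing stated establishes that.

It would not take much to matter. Conversion of just 15 µM would turn chow values of 105 and 65 µM into 90 and 80 µM, lowering the ratio from 1.6 to 1.1. That illustrative loss approaches the entire expected diet effect of 21 µM. Alternating the groups balances waiting time, but cannot balance enzyme activity that depends on diet. Even agreement between chow and published values would not validate the high-fat samples.

I therefore expect arginine to read below its circulating level and ornithine above it, with their sum better preserved, at around 170 µM on chow. The size of the shift is uncertain, but it may be greater on high fat and so exaggerate or create the predicted difference. I would change the handling by spinning each sample cold within minutes of its draw and acid-deproteinizing the plasma immediately, with internal standards, before freezing.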